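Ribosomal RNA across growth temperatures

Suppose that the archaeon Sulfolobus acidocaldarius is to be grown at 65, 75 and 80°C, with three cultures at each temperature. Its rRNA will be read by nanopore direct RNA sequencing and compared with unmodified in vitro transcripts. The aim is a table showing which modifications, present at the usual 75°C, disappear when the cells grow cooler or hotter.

A blank in such a table can mean that the software cannot see the site. In at least one wild-type E. coli strain, ELIGOS on Guppy-basecalled RNA002 reads calls 23S m6A2030 yet misses m6A1618, all three rRNA m5C sites and 16S m4Cm1402. Laboratories report differing results, and an archaeon may have other blind spots, so establish detectability in your own 75°C cultures.

1. Process all cultures identically, and enter every missing call as undetermined.
2. Require at least 20 reads at the site in the test culture.
3. Downsample each 75°C replicate to that depth, and run it separately against the unmodified transcripts.
4. Inspect 10 nucleotides on each side, because signals can be displaced or come from a neighbouring modification.
5. Change the entry to candidate loss only if every reference replicate gives the call and no neighbour explains it.

Step 3 matters most, since it asks whether a modification that was still present would have been found. Give the table three categories, namely detected, candidate loss and undetermined, and report a disappearance only after an independent assay confirms it.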